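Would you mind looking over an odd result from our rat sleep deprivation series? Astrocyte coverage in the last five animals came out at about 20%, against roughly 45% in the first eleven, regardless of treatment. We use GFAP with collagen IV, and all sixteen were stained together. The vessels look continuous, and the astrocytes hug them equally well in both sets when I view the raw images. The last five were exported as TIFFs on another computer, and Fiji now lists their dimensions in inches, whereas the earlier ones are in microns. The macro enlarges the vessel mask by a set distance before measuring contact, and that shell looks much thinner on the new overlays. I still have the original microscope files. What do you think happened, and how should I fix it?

The export almost certainly lost the spatial calibration, so your macro is drawing too thin a shell and missing astrocyte signal.

1. Open an affected original through Bio-Formats and compare its pixel size with the TIFF's under Image > Properties. Simply changing "inch" to "micron" won't correct the value.
2. Check pixel dimensions and bit depth too, since resizing or rescaling could also affect the masks.
3. Rerun all sixteen from the originals with identical settings. The shells should now match, and the first eleven should reproduce their values.
4. Make the macro log pixel size and stop if the units aren't microns.

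If the gap persists, check whether the enlargement is specified in pixels and the last five were acquired at a different zoom. You shouldn't need to restain or exclude any animals.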